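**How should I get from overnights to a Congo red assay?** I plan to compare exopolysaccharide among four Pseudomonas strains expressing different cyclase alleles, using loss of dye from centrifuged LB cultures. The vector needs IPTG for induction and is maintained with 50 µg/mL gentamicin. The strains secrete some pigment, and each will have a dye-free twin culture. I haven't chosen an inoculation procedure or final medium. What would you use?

**Best answer**

Most people would worry about the pigment, but your dye-free twins let you subtract it.

I'd think harder about naming a whole quantity after one of its ingredients. Anything else in that quantity gets credited to the named one. Commercial arginine-rich histone is often weighed out as histone H3, for example, although it can consist mostly of other histones, so the H3 dose is overstated.

Your "bound dye" really means everything that spins down. If you continue selection, that can include Congo red precipitated by gentamicin, probably through pairing of their opposite charges. An inactive allele could look productive, and real differences could blur.

Use gentamicin for the overnights only. Pellet those cells, resuspend them in antibiotic-free LB, and start each strain at OD600 0.05 in LB with IPTG and 40 µg/mL Congo red. Don't count on a gentamicin blank to cancel the loss, because precipitation may differ when cells are present. Leave the antibiotic out of the dye cultures, their twins and the cell-free reference alike.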